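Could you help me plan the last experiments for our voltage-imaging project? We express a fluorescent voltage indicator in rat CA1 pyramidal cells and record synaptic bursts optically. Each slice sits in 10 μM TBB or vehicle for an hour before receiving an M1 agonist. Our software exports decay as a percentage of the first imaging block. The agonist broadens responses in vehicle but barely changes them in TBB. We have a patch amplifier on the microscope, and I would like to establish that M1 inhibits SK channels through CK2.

Use that amplifier to measure SK current before naming the kinase. TBB itself slows EPSP decay, even when SK channels are blocked, so your first imaging block may already be too prolonged to broaden much further. The software calls it 100% regardless. M1 could be inhibiting SK as strongly as ever.

Prepare slices with an hour of vehicle, 10 μM TBB, 10 μM TMCB as a second CK2 inhibitor, or 200 nM Go6976 to test PKC. Obtain gramicidin perforated patches in 1 μM TTX and 10 μM XE-991. Step from −50 to +10 mV for 100 ms and measure the tail on return, before agonist, during agonist and after 100 nM apamin.

The surviving SK fraction is F = (I_agonist − I_apamin)/(I_baseline − I_apamin). Compare each treatment with vehicle using confidence intervals. If CK2 is required, both of its inhibitors should push F toward 1.

Also export your optical decays in milliseconds and compare starting values. Findings differ among labs, so check whether your baselines shifted. Bear in mind that somatic tails can miss regulation confined to spines.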